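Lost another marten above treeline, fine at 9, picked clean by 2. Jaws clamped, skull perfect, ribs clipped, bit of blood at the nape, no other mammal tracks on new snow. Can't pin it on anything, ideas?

My best bet is a large raptor, most likely a golden eagle. A carcass stripped in daylight above treeline, with no other mammal tracks on new snow, fits well. Talons can kill through the neck or chest without marking the skull, and a beak can clip marten ribs. The clamped jaws are probably just rigor or freezing, but look inside.

Ravens scavenging a marten that died another way come second. A mammal is unlikely unless snow or wind covered its trail.

To settle it:

- Open the jaws and check back to the throat. Foxes that bite an attacking eagle can retain feathers, and martens may too. Photograph any, store them dry and get them identified, since martens eat birds. An empty mouth excludes nothing.
- Swab the nape and rib ends before skinning, dry or freeze the swabs, and request bird DNA testing specifically. A positive shows contact, though not necessarily killing.
- Skin the head, neck and shoulders and inspect the pelt from inside, especially that bloody nape. Bruised punctures indicate an attack in life, with widely spaced holes suggesting talons and closely paired ones suggesting teeth.
- Check the site or photos for wing marks, plucked fur, whitewash and pellets. Backtrack the marten too, since a trail ending in a scuffle suggests a strike.

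I'd record raptor predation for bruised talon wounds, or probable predation for raptor feathers in the mouth alone. With neither, send the remains for necropsy, including avian influenza testing, and log the cause as unknown with bird feeding. Recheck any earlier carcasses the same way, especially those where an intact skull was taken to exclude raptors.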